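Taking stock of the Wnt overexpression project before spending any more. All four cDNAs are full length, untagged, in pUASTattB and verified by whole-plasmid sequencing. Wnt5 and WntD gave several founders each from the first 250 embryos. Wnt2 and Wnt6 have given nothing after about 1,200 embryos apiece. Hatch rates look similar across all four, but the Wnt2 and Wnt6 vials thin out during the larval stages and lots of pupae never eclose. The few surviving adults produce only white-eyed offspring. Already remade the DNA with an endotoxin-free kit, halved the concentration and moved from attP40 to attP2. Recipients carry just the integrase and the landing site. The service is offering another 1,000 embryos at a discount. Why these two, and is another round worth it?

I wouldn't buy another round of the same plasmids. My best bet is that Wnt2 and Wnt6 are killing the injected animals through leaky expression. The hsp70 basal promoter has some activity without Gal4, injected embryos carry many plasmid copies, and a secreted ligand can harm tissue well beyond the cells making it. The survivors are probably those that received the least DNA, hence no transformants. Wnt2 and Wnt6 can activate canonical signalling, whereas Wnt5 and WntD act mainly through other routes, which could explain the split.

Normal hatching followed by larval and pupal death argues against injection damage, and you have already dealt with dirty DNA and a poor landing site. Halving the concentration still leaves a large excess of plasmid, and cooling to 18°C may not help either.

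Spend the money on recloning both into an attB UAS backbone with gypsy insulators flanking the cassette, which can give lines for these Wnts when pUASTattB fails. Confirm both insulators on the map. ZH-86Fb is a suitable landing site. If you will compare all four Wnts, remake Wnt5 and WntD in the same backbone and site, since insulators can change induced expression.

Wnt toxicity varies between labs and insulators may not stop all leak, so start with about 250 embryos each alongside a harmless control, and count larvae, pupae, fertile adults and founders. Check the resulting lines for viability and phenotypes without a driver, then confirm activity with Gal4.

If the deaths persist, try an FRT-flanked transcriptional stop cassette between the promoter and the ORF, and remove it with germline FLP once the stocks are established. Keep the parent stocks too. If the excised versions are sick, you can supply FLP alongside Gal4 in each experiment. Choose a cassette without its own white marker, or plan how you will score its loss, and confirm excision by PCR.

For a direct test, inject an early frameshift version of one construct alongside the original, 100 to 200 embryos each, and count pupae and adults. Restored survival would implicate the protein.

Before cloning, check Bloomington, FlyORF and published stocks through FlyBase, as UAS lines have been made for both genes, though tags can alter activity and insertion sites may differ from yours. If the protected constructs also fail, activate the endogenous genes with Gal4-driven dCas9-VPR, which avoids injecting a Wnt ORF altogether.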